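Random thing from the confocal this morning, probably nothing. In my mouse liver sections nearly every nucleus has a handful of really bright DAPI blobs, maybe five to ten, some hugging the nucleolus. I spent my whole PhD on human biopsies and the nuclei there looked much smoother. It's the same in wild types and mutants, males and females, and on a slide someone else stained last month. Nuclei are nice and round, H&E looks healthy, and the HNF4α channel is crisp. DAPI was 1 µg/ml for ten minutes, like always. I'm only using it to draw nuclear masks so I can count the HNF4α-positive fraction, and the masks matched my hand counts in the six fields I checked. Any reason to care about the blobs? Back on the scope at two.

No, those are chromocenters, and they're normal in mouse nuclei. Mouse chromosomes carry large blocks of AT-rich satellite DNA beside their centromeres, which cluster together, often against the nucleolus, and bind DAPI strongly. Human nuclei have much less conspicuous clusters, which is why your biopsies looked smoother.

Your masks match your hand counts, so keep the staining and analysis as they are and carry on at two.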